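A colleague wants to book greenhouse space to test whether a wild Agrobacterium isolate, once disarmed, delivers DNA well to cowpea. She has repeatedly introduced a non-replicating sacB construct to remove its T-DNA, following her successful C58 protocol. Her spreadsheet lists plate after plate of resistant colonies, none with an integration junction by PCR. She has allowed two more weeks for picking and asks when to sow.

Hold the sowing until a deletion is verified. This isolate may never yield that first crossover, however long she picks or counterselects.

She should rebuild on replicating pVS1, placing FRT-flanked sfGFP and spectinomycin resistance between the arms, and sacB and eforRed outside. After growing transformants overnight in drug-free liquid, she should select on M9 with spectinomycin and 10% sucrose. Green, non-red colonies are candidates for having kept the cassette and shed the backbone. PCR from outside the arms, Flp excision and sequencing follow. Yields are not established, so let her first plates guide the schedule.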